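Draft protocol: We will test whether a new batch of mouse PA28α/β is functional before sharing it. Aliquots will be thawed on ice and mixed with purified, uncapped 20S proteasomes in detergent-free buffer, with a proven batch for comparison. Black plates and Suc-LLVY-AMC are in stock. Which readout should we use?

Comments: SDS could open the cores and obscure activation, but your buffer contains no detergent.

Judging one component by total activity can mislead when other contributors sustain the signal. Macrophage gradients can miss PA28 loss, perhaps because 19S-capped particles dominate, although results are mixed and anyone using those gradients should check with knockouts. Your cores, however, are purified and uncapped. PA28 is their only activator, and it strongly stimulates such cores, so the ordinary cleavage assay will answer your question.

1. Prepare equal amounts of cores alone, with the new batch and with the proven batch, plus a buffer blank.
2. Add about 100 μM substrate and follow fluorescence for 30 minutes at 37°C.
3. Compare initial rates, and accept the new batch if it stimulates about as well as an equal amount of the proven one.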